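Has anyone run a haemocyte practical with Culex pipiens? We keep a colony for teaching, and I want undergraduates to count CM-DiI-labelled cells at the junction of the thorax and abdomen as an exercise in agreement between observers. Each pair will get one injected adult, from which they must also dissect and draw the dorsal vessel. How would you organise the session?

Have both students count while their mosquito is still whole. They should position the chilled adult back uppermost, wings spread and thorax unsqueezed, then promptly score the same bounded area through its cuticle. The dissection and drawing come last, because injured flight muscle soaks up CM-DiI and outshines the haemocytes around it. After cutting, partners could agree closely and both be too low.

I cannot vouch for visibility in your Culex, so rehearse on a few, counting each before and after opening it and watching for newly bright fibres.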